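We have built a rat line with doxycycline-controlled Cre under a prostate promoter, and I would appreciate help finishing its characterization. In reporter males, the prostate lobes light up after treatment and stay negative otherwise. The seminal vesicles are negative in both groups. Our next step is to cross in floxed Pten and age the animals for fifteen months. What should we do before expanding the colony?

First, extend the necropsy to organs where losing Pten would be harmful. A quiet prostate says little about transgene activity elsewhere, and stray deletions have fifteen months to grow into disease. The mouse driver Pax8rtTA;TetOCre illustrates the danger: it is tight in oviduct, yet recombines uninduced in thymic epithelium, making RB family inactivation lethal. Whether your rats have a comparable weakness is unknown.

1. Add thymus, lymph nodes, spleen, thyroid, skin, and liver to your panel.
2. Collect everything from roughly six induced and six never-induced reporter males of matching age. The latter expose drug-independent activity.
3. Co-stain sections and calculate labeled cells over total cells within each cell type. Score thymic epithelium separately from the far more numerous thymocytes.
4. If a vulnerable tissue is labeled, follow a small Pten cohort, with and without doxycycline, to your endpoint. Compare health, organ weights, and histology with Cre-negative brothers, because healthy reporters cannot predict tumors.

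If disease arises elsewhere without induction, change drivers or finish earlier. Adjusting the dose will not prevent it.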